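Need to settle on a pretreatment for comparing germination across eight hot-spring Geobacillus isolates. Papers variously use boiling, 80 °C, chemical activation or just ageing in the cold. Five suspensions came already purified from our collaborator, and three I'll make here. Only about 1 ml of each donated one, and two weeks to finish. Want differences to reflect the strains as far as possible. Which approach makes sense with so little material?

I'd use sodium nitrite activation for all eight, with an untreated control for each. Heat optima vary between strains, 80 °C is often too mild for thermophiles, and cold ageing is too slow for your deadline. Start with 0.2 M nitrite, pH 8, for about 17 hours at 30 °C, then wash twice.

Ask your collaborator today how the five were grown, purified and stored, especially whether ethanol or lysozyme was used, because preparation can change the response to activation. Ethanol can itself activate Geobacillus spores, and boiling afterwards can almost abolish germination in sugars, making a good strain look unresponsive. Start your three now by your collaborator's method. If possible, regrow one donated strain alongside them to see how much preparation contributes.

Phase-contrast microscopy needs very little material. At around 10⁸ spores per ml, 10 to 20 µl per condition is plenty. Activate about 100 µl and divide it after washing to limit pellet losses. In week one, compare nitrite, 30 minutes at 100 °C and no treatment on two donated strains. If none of the stocks had ethanol, choose boiling instead if it works as well on both, since it is quicker and needs no washes. If all had ethanol and the untreated portions respond well, skip further activation.

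In week two, run all eight on three separate days at 55 to 60 °C, counting 150 spores at zero, one and four hours. Include buffer-only controls to catch darkening from the pretreatment itself. Keep half of each donated stock in reserve, and try any nonresponder in rich broth before calling it a poor germinator.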